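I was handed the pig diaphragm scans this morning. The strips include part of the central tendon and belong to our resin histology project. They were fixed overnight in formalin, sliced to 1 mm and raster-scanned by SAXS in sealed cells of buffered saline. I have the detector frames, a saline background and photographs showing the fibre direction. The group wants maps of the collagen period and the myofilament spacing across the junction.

A hasty map would get the collagen period wrong in mixed pixels by using the third order, which lies near 0.28 nm⁻¹ and can overlap the muscle (1,1) peak. I will use the fifth and sixth orders.

Does the preparation call for anything more? After Technovit 9100 embedding, collagen peaks can vanish while muscle peaks move to about 1.4 times their native q. These strips, however, were measured in saline after formalin alone. They had met neither solvent nor resin, so both sets of peaks should be near native, and shifting my windows would only miss them.

I will therefore proceed normally. After subtracting the background, I will refine starts of 0.17 and 0.30 nm⁻¹ on summed equatorial sectors, then fit two Gaussians plus background in each pixel. Spacings follow from d = 2π/q, and the positions should have a ratio near √3. Along the meridian, I will start near 0.47 and 0.56 nm⁻¹ and calculate D = 2πn/q for n = 5 and 6. Both maps will be labelled as formalin-fixed, hydrated tissue.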